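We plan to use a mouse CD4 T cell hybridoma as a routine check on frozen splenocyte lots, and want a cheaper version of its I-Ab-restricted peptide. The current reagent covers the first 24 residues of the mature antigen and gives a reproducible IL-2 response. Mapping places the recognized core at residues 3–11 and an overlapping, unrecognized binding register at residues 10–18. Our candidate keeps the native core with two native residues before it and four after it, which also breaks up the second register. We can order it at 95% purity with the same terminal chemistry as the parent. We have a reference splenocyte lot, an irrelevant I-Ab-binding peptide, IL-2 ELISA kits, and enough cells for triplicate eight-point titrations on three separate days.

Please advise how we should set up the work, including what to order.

Your candidate works out to residues 1–15, which is a reassuring choice. It keeps the parent's exact N terminus, so it introduces no new charge or end chemistry close to the core. The new C terminus lies four residues beyond the core, probably far enough to preserve any flanking contacts with I-Ab or the receptor.

I wondered what residues 16–24 might be doing besides adding cost. They complete the second register, which can occupy I-Ab without stimulating your hybridoma, so losing them may make the peptide more potent. The remaining residues 10–15 are too short to fill that register properly. The tail could also affect solubility or protect against proteases, which might shift potency the other way. I cannot predict the net change confidently, but your titrations will measure it directly.

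A shorter peptide may depend less on processing, which would matter if you were certifying antigen uptake and digestion. However, a 24-mer can probably load at the cell surface too, so the existing check never guaranteed those functions. Residual trifluoroacetate and synthesis by-products are unlikely to matter at 95% purity and ordinary working dilutions, and the irrelevant peptide will reveal stimulation that is not sequence-specific. The practical risk is carrying over the old dose, since a more potent peptide could saturate the response and let a weak lot pass.

I would order native 1–15 at 95% purity with the parent's terminal chemistry. Run your triplicate eight-point titrations of both peptides side by side at matched molar concentrations, using the reference lot and irrelevant control on all three days. If the candidate gives a reproducible curve with a comparable plateau, adopt it at a concentration near its own half-maximal response and judge future lots against the reference at that dose.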